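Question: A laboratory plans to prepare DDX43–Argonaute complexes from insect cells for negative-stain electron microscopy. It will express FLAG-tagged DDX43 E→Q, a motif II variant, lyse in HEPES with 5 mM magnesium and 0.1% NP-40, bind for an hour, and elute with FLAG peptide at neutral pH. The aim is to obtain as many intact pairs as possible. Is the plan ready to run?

Model answer: Damage during elution is a familiar danger, but competition with peptide at neutral pH is gentle. The unsupported step is equating a catalytically dead protein with a good trap. Blocking a reaction preserves a complex only if the blocked protein still binds its partner well.

That holds for Vasa E→Q, but the DDX43 equivalent recovers less Argonaute than wild type, even though it can clamp RNA. The grids would therefore carry a larger share of bait lacking Argonaute, and the pair might be judged too fragile to image.

The plan should be revised around wild-type DDX43, with 1 mM EDTA replacing magnesium and no ATP added, in an attempt to freeze complexes at lysis. EDTA should remain through the washes. Because some helicase complexes depend on nucleotide and others dissociate in it, a small trial should also include 5 mM magnesium, alone and with ATP or AMP-PNP. The laboratory should scale up the condition yielding the most Argonaute per bait above the negative control.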